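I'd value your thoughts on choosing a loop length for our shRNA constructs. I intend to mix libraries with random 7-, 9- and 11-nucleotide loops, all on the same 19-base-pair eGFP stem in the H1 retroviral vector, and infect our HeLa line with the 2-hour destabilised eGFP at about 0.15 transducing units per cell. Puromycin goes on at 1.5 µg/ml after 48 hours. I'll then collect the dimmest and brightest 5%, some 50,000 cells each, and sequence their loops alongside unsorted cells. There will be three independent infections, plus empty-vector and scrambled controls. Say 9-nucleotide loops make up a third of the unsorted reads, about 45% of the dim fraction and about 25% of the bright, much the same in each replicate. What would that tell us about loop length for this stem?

It would tell you that 9-nucleotide loops silence better on average with this stem than the 7- and 11-nucleotide loops taken together, making nine a sensible default. They're enriched about 1.35-fold in the dim cells and fall to about 0.75 of their starting share in the bright ones. The odds of carrying a 9-nucleotide loop are therefore roughly 2.5 times higher in the dim gate, and reciprocal shifts in three infections are what a real, moderate advantage should produce.

I did wonder about integration sites, since they affect hairpin expression and will help decide which gate an individual cell lands in. To create this pattern, though, favourable sites would have to go preferentially to one loop length, and two nucleotides in an otherwise identical vector won't steer integration. Each gate samples many thousands of independent insertions, so all three lengths experience the same range of positions, drawn afresh in each replicate. That variation blurs a real difference and would tend to shrink your enrichment. At 0.15 transducing units per cell, over 90% of infected cells should also carry a single provirus, so the loop you read is nearly always the one responsible.

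The result is an average over random sequences, so some individual 7- or 11-nucleotide loops may still be excellent. Read off those two lengths separately from the same data, and unless one matches that enrichment, build this stem with nine.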